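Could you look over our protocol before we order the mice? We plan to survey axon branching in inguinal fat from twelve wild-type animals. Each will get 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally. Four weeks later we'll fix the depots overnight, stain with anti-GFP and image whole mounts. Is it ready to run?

Your survey relies on reaching all the nerves, but no step measures whether it does. Whatever escapes a tool stays in the tissue, unaccounted for. In flies, neurons targeted with a death gene can linger through development, possibly still guiding their neighbours, so their influence is underestimated. Your escapers would be unlabelled axons, and you could mistake a small, odd subset for the whole network.

I'd change the promoter first. In this depot, systemic AAV9-hSyn1 can leave both tyrosine hydroxylase (TH) and CGRP axons dark, even though most of the nerves contain synapsin. We don't know why, and your anti-GFP step won't bring them back.

Keep the dose and timing, but use EF1α, which labels both classes with less non-neuronal fluorescence than CAG. Add TH and CGRP counterstains, and trace segments away from labelled cells. Not every lab sees the same thing, so check the labelled fraction of each class in a few mice before committing all twelve.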